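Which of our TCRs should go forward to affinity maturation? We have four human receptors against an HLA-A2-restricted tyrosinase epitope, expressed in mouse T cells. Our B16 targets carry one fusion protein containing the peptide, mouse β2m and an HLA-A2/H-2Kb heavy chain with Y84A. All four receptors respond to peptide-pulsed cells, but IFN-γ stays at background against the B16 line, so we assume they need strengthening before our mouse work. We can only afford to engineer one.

Flat readings like these can arise from the target itself. With mouse β2m, this chimeric single-chain trimer can fail to stimulate even a proven TCR, whether it carries Y84A or a disulfide trap. Your data therefore cannot justify maturing any receptor yet.

Rebuild with human β2m, native Y84, H74L (mature numbering) and a cysteine-free peptide linker. This is the best-supported starting design, although evidence is narrow and which change restores recognition is unknown. Retest all four alongside pulsed targets, an irrelevant-epitope trimer and a nearly nonbinding TCR, then decide whether any needs improvement.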